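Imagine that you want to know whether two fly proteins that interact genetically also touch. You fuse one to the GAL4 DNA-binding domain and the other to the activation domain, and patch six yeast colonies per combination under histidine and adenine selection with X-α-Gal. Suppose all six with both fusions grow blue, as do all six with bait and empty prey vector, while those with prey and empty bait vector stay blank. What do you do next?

We normally judge a combination from a few patches, and the flaw in that habit is that a few can miss something rare. Some true partners, such as BEAF-32B and Pbro, switch on these reporters in a tenth of colonies or fewer. At a tenth, you would draw six blanks about half the time. That is why an important negative deserves around 100 individual colonies, with empty-vector controls to match.

Now look at which patches are blue here. The bait with no partner fired six times out of six. There is no rare event to hunt for, and no negative result for the pair to defend. This bait activates the reporters by itself, and six colonies are plenty to tell you so. Patching another hundred would only give you a larger picture of the same background.

So read the plate in the ordinary way. The blue patches carrying both fusions tell you nothing about binding. Set this bait aside, swap the two proteins between the vectors, and check the new bait against empty prey vector before testing the pair again.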